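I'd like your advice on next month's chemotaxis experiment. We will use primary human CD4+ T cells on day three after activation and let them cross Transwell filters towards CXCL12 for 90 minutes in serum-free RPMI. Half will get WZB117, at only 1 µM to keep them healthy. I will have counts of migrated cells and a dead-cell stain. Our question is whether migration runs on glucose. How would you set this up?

Start by finding out what the drug does to both energy pathways. In activated human CD4+ T cells kept briefly without serum, 1 µM is enough for WZB117 to lower respiration. Its effect on glycolysis builds with dose and becomes complete only at 100 µM. Live cells could therefore migrate poorly because they are respiring less. Reports from different labs are mixed, so your own cells should settle the dose.

**Run a flux plate first.** Use day-three cells in medium free of glucose, serum and bicarbonate, supplemented with 1 mM glutamine. Take starting readings of oxygen consumption (OCR) and acidification (ECAR). Inject vehicle into control wells and WZB117 into the others, one concentration per well, at 1, 5, 12.5, 25, 50 and 100 µM. After recording for 24 minutes, bring glucose to 1 g/L and measure the response. Finish with 2-deoxyglucose at 4.5 g/L, which should reverse any acidification due to glycolysis.

**Read the glucose-free interval most closely.** Always compare with vehicle at the same moment. OCR should match during this interval, and a deficit cannot be blamed on blocked import of a sugar that is absent. Once glucose is in, treated OCR must not be below vehicle. Expect a selective dose to sit above it, as glucose pulls down the controls' OCR.

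**Then look at glycolysis and survival.** Keep only doses that prevent most of the ECAR increase and pass your dead-cell stain. If 1 µM leaves that increase unchanged, it cannot tell you whether migration needs glycolysis. Confirm any candidate under the conditions of your 90-minute assay, bearing in mind that unrelated off-target effects remain possible.

**Allow for having no candidate.** Changing compounds may not help. In this setting STF-31 leaves respiration alone but also fails to inhibit glycolysis at up to 100 µM.

Run the drug Transwells only at a dose that qualifies. If none does, try migration in glucose-free medium, with and without glucose added back.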